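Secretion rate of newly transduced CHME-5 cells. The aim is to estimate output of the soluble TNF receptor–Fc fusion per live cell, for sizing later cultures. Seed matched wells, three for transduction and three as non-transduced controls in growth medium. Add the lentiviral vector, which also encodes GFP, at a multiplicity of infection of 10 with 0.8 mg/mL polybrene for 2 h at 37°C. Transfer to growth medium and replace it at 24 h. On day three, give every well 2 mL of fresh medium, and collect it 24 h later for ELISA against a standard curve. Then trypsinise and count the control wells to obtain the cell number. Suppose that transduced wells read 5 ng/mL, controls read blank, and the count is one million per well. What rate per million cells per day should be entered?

The obvious calculation is 5 ng/mL × 2 mL over one day, or 10 ng per million cells per day. This assumes that the transduced wells contain as many live cells as the controls.

Could the vector or transgene break that assumption? At a multiplicity of 10, their effect alone would usually be modest. The polybrene is much more serious: 0.8 mg/mL is 100 times the usual 8 µg/mL. Even two hours at that concentration is likely to damage membranes and kill many cells, and the controls never received it. Their count would then overstate the number of producers. If, for illustration, only 100,000 cells remained, the true rate would be 100 ng per million per day.

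Check whether the concentration is a unit error. Repeat at about 8 µg/mL with a polybrene-only control, and count viable cells in the transduced wells themselves after collecting the medium.

For now, enter 10 ng per well per day, with the per-cell rate undetermined. The control count probably understates that rate and should not be used to size cultures.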